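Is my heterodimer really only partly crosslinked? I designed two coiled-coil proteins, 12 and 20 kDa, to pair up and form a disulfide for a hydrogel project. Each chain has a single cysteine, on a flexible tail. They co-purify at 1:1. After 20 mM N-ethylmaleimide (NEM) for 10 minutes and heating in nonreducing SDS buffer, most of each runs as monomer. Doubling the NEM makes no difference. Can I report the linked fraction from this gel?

Yes, you can take the gel at face value.

This pattern would deserve suspicion if one partner had a second, free cysteine beside the link, as protein disulfide isomerase does. Such a thiol can apparently hide from NEM until denaturation and then undo the bond, making the gel value only a minimum. Your chains have one cysteine apiece, so a linked pair has no spare thiol, and those on unlinked tails are exposed to NEM.

Run equal amounts of blocked sample with and without excess reductant, staying within the linear range of the stain. For either chain, calculate 1 − (nonreduced monomer intensity ÷ reduced monomer intensity). Check that the upper band is the heterodimer, near 32 kDa, and account separately for any homodimers. Then report the mean and spread from replicate preparations.

The 1:1 ratio is consistent with low linkage because coiled coils pair well without a disulfide. Your preparation is probably incompletely oxidized, so try gentle air oxidation of unblocked material at about pH 8 if you need more crosslinking.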